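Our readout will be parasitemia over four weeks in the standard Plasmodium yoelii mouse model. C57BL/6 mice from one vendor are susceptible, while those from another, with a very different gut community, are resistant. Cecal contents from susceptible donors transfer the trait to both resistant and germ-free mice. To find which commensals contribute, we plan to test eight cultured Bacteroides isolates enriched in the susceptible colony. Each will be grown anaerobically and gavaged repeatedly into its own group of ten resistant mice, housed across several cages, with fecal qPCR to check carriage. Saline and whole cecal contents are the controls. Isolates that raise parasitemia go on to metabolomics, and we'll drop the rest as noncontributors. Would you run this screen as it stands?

Each isolate first has to reach the gut alive and persist. Anaerobic growth and repeated gavage give it a fair chance, and several cages per group guard against cage effects. However, it enters an established community that may already occupy its niche. During repeated dosing, fecal qPCR can detect dead or passing cells, so a positive result need not mean that the isolate has settled.

Suppose it does settle. It must then make or consume something that alters the host's response to the parasite. In the susceptible colony, it does this among particular neighbors. Bacteroides release sugars from complex glycans and produce succinate and acetate, which other bacteria use and convert. In a resistant gut, the necessary substrate may be missing, the partner that makes the active product may be absent, or residents may divert the intermediate elsewhere. A real contributor could therefore be abundant and leave parasitemia unchanged.

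Your controls would not reveal that. Whole cecal contents show that resistant mice can be converted, but they bring all the potential partners along, as they do in germ-free recipients. Neither transfer shows that one organism is enough, and enrichment does not show it either. The screen asks whether each isolate is sufficient in a resistant community, whereas you would discard isolates as though it had tested whether they contribute. All eight could fail even if several matter. Pooling them would help only if the missing partners happened to be among those eight.

I would therefore change the screen so that those partners are available. First titrate susceptible cecal contents to a dose that shifts parasitemia only slightly, then give each isolate on that background and compare it with the background alone, keeping your saline and full-dose controls. Send isolates that raise parasitemia to metabolomics. Because dilution may lose a partner, or the background may already supply an isolate's function, keep the negatives as unresolved instead of dropping them as noncontributors.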